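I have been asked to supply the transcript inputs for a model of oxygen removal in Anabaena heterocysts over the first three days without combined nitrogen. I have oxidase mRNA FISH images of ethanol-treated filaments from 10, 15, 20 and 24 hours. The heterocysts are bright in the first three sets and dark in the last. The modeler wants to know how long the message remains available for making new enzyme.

The usual approach is to carry the zero forward, but it may only mean that probes cannot get in. After extended ethanol permeabilization, labeling can hold until about 20 hours, vanish near 24 and return by 48. I will request 36-, 48- and 72-hour samples, staging cells by pigment loss and envelope thickness, since late positives may be mature heterocysts rather than new proheterocysts. No zero enters the model without a ribosomal RNA access control and an independent transcript measurement. Those timings rest on one strain and protocol, so ours need mapping.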